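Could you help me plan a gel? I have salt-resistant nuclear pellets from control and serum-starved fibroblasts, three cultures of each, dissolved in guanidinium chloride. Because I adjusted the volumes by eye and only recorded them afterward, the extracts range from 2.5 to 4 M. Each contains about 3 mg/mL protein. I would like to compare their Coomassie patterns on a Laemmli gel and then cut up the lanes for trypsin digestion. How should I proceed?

You can load these without cleanup, provided you interrupt the run to wash the wells. Guanidinium precipitates dodecyl sulfate and upsets stacking, so an ordinary uninterrupted run risks distorted lanes.

First bring all six extracts to 3 M so that neighboring lanes behave alike. For volume V at molarity C, add V(3 − C)/5 of 8 M stock to the weaker ones, or V(C/3 − 1) of water to the stronger ones. Match protein loads using the diluted concentrations. Mix four parts sample with one part 5× Laemmli buffer, boil, and load promptly.

Run at 80 V until you see both precipitate in the wells and dye inside the stacking gel. The deposit does not mean your protein is lost, but washing too soon could remove it. Switch off, flush the wells, replace the running buffer in the gel compartment, and finish and stain normally.

Recovery has not been established, so check a known protein mixture with and without guanidinium in widely spaced lanes. Keep ethanol precipitation in reserve for persistently poor lanes.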